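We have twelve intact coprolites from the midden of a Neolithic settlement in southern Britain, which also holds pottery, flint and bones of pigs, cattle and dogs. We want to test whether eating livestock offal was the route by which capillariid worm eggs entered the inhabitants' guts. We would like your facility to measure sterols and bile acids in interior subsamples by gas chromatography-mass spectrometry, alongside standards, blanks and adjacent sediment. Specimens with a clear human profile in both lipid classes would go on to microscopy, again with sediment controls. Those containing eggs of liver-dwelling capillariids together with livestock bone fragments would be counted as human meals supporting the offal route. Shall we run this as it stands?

The lipid measurements register the sterols and bile acids that passed through a gut. Interior sampling, blanks and adjacent sediment address contamination from the midden, and the sediment controls do the same for stray eggs. Cattle should be distinguishable by their plant-derived stanols, and pigs by hyodeoxycholic acid.

Dogs ordinarily separate out too, because they convert little cholesterol to coprostanol. However, dogs with access to human faeces may eat them, and ingested coprostanol can pass into their droppings. Bile acids do not securely close that gap, since dogs and humans share the major ones and the same meal would supply human bile acids as well. Agreement between the two lipid classes could therefore have a single misleading cause.

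Would microscopy catch the mistake? Eggs of liver-dwelling capillariids stay trapped in the host's liver, so their presence in faeces reasonably suggests that infected liver was eaten. But a dog could acquire them from discarded offal, rodents or human faeces. Requiring livestock bone makes matters worse, because dogs swallow bone much more readily than people do. A scavenging dog could meet every criterion, and dogs are known to have been at this settlement. How often that happened is unknown, but with twelve specimens, one or two misassignments could supply the entire result.

Even in a truly human specimen, bone would not identify whose liver carried the eggs. Conversely, a meal of liver need leave no bone, so the rule could discard the very cases being sought.

I would not run this as it stands. Keep the lipids and microscopy, but add human and dog ancient DNA testing of egg-positive interiors, leaving mixed or failed results unassigned. Then drop bone as the deciding criterion, and report eggs in corroborated human specimens as consistent with liver consumption, with livestock a plausible but unproven source.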